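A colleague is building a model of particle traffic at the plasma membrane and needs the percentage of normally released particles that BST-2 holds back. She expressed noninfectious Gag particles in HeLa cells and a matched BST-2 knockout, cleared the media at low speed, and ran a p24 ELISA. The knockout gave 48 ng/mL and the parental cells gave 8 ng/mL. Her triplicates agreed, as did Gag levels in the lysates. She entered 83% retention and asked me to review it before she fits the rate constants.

Most people would start as she did, with 1 − 8/48. That gives the drop in supernatant antigen, which cannot be read as a percentage of particles retained. The ELISA also detects capsid protein outside particles, and a tether need not hold that back. Most of her 8 ng/mL could be free antigen, in which case a sixfold difference could conceal a particle difference of twentyfold or more. Her model would then let several times too many particles escape.

I recommended that she postpone the fit and do the following.

1. Save an aliquot of each cleared medium, then spin equal volumes at 23,000 g for three hours. Ultracentrifugation through 20% sucrose is an alternative with less soluble carryover.
2. Assay the input, pellet and remaining liquid, multiplying each concentration by its volume. The two fractions should add up to the amount spun, since a lost parental pellet would exaggerate restriction.
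3. Calculate f = pellet antigen / input antigen for each line.
4. Take the knockout-to-parental pellet ratio, here 6 × f(knockout) / f(parental), and account for cellular Gag.
5. Immunoblot serial dilutions of the knockout pellet to find which matches the parental band. Compare Gag processing too, because many ELISAs read uncleaved Gag poorly.

Laboratories differ on how much this matters, so her own fractions must decide it. If they are similar, sixfold stands. Otherwise the model needs the pellet ratio, which tracks particle number provided that Gag content per particle is comparable.

Until then, she should leave the retention parameter blank and write, "BST-2 lowered supernatant p24 sixfold. The effect on particles is probably at least this large and may be several times larger."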